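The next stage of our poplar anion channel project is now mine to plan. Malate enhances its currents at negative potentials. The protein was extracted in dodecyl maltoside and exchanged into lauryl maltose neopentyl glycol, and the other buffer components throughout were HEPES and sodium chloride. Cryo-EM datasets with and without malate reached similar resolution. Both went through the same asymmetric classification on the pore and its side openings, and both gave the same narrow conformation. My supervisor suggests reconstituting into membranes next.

Matching structures can mislead when the protein was prepared with cholesteryl hemisuccinate. That additive can enter a channel's side openings, occupy malate sites with its succinate group, and apparently keep the pore plugged with lipid whether or not ligand is supplied. Our protein, however, has only seen two maltoside detergents, HEPES and salt. There is no such additive to remove, and the classification has already looked for minor states that averaging might hide.

My supervisor's suggestion is therefore the right one. The malate response appears at negative potentials, whereas our particles had neither a membrane nor a voltage.

I will reconstitute the channel and first confirm that the purified protein still responds to malate. Nanodiscs with and without ligand will test whether a bilayer is sufficient. They cannot sustain a potential, so testing voltage will take sealed liposomes with an ion gradient, alongside unpolarized controls. In the progress report I will state that malate caused no detectable change in detergent at zero voltage, and list the membrane and potential as the next things to test.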